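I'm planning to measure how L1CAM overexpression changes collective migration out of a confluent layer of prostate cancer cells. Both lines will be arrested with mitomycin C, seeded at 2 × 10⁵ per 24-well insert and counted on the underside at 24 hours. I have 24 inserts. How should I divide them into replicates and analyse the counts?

Most people would first ask about proliferation, but your arrest covers that. A subtler issue is a treatment that reaches the score through a second trait, creating a difference that is then mislabelled. In crowded transwells, L1CAM cells probably hold each other back, so that individually faster cells can look slower. Someone studying individual motility would need about 2 × 10⁴ cells and an early endpoint, with dense inserts alongside.

That error requires the trait to be incidental to the question. You are asking about movement out of a confluent layer, where the grip between neighbours belongs to the behaviour being measured. Sparse seeding would remove it.

Keep your dense design. Run four independent experiments on separate days, each with three inserts per line. Average the three, calculate one L1CAM-to-control ratio per day, and test the four log ratios against zero. Report the result, with its confidence interval, as migration from a confluent layer.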